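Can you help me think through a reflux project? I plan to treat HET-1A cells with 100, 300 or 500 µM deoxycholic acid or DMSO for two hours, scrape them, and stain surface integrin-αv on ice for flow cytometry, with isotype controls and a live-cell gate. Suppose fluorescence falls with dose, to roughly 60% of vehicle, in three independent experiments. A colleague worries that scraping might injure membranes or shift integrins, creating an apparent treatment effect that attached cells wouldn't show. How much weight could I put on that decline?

Scraping does injure some cells, but your vehicle cells are scraped too, so that injury alone can't produce a decline with dose. It would have to remove integrin selectively from treated cells that remain intact. Cells with torn membranes take up the viability dye and are excluded by your live gate. Redistribution needs membrane trafficking, which has little time to act during a brief scrape and essentially stops on ice, whereas the bile acid has had two hours to work on attached cells. Scraping also avoids the proteolysis that trypsin would bring. That leaves no likely route by which harvesting would create a graded, reproducible loss as large as 40%.

You can put good weight on the decline. Chill and harvest all samples alike, and report the isotype-corrected median fluorescence relative to vehicle for each of the three experiments. The result would support the conclusion that two hours of deoxycholic acid lowers surface integrin-αv on live HET-1A cells in a dose-dependent way, to roughly 60% of the vehicle level.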